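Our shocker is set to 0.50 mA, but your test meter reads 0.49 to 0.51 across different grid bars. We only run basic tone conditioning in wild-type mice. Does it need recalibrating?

No. A reading of 0.49 to 0.51 mA is within 2% of your setting, which is far too small a difference to matter for tone conditioning. Carry on at 0.50 mA with the usual upkeep:

- Clean and dry the bars between mice, since urine and droppings can divert current.
- Spot-check several bars before each cohort and log the readings. I'd only investigate a dead bar or a drift of around 10%.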